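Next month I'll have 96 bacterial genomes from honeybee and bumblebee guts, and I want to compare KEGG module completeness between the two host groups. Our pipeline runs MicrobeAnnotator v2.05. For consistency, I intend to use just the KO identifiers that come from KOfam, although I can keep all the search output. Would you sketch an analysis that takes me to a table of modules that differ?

Remove calls to KOfam profiles that have no bit score threshold before you compare hosts. Get their identifiers from your release, join them to your annotations and look over the e-values as you exclude them. An empty join means there is nothing to exclude.

Your pipeline lets these hits through however low they score, so choosing KOfam as the sole source won't protect you. They push completeness upward, and just one can finish a very short module.

Then recompute with one accepted hit per protein, choosing the lowest e-value. Enter modules that fall as unresolved, because the exclusion takes any authentic genes with it.

After that, return to the unfiltered output for proteins without a KO. Among profiles with thresholds, consider hits having both an e-value no higher than 1e-5 and at least half the required bit score. Add the KO only where there is no competing KO among them. Expect roughly an eighth more annotated genes, on weaker evidence than the passing calls.

Build the host comparison from these updated lists. Include differences driven by short modules or added calls once you have checked their alignments, domains and flanking genes.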